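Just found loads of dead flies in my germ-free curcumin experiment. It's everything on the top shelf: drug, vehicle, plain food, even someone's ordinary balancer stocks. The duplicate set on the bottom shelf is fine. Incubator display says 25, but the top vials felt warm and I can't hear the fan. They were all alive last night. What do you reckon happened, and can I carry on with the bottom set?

My bet is that the fan failed and the top shelf overheated. Deaths in plain food and unrelated stocks clear the curcumin, and the display only reports the temperature at its sensor. A stuck heater or failed cooling is the runner-up, particularly if lights near the top add heat.

You can probably carry on with the bottom set, but move it now.

1. Put the survivors in another 25°C incubator, keeping the germ-free vials closed. A stable room will do meanwhile.
2. Before switching anything off, leave a thermometer in a vial of water on each shelf for an hour with the door shut. A hot top and normal bottom points to circulation, while both being hot suggests temperature control. Download any log.
3. If the bottom reads about 25°C and the flies climb normally, flip them onto fresh sterile food, plate a few to confirm sterility, and continue.
4. If it reached about 29°C or more, or controls start dying over the next few days, treat this run as a pilot. Repeat stress, immune or lifespan measurements regardless, since the overnight peak may be unknown.
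5. Label the incubator out of use and tell the stock owner to keep their vials, as some larvae or pupae may survive.

Start another germ-free batch now, using parents from elsewhere because heat can sterilize males.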